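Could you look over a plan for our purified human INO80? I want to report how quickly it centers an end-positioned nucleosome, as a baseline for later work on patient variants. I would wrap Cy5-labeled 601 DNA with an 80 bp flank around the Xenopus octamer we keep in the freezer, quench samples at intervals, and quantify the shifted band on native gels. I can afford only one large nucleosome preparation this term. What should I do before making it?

Let a small pilot choose your histones. Budding yeast INO80 slides long-flank nucleosomes roughly fiftyfold faster at 10°C when they contain yeast H2A, H2B and H3 than when they are all Xenopus, so the freezer stock can badly understate an enzyme's speed. No such effect is established for human INO80, which is why you should compare before committing.

1. Assemble two small batches on your labeled DNA, one with Xenopus histones and one with human histones.
2. Set up single-turnover reactions, for example with 40 nM enzyme and 10 nM nucleosomes, and give each batch a no-ATP control.
3. Run the time courses side by side with identical buffer, temperature and ATP. If either is nearly over by the first sample, slow both by cooling them or by dropping ATP from 1 mM to 80 µM.
4. Fit the fraction shifted against time to get each rate.

If the rates agree within about twofold, make the large preparation with your Xenopus octamer. If they differ by more, whichever is faster, make it with human histones.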